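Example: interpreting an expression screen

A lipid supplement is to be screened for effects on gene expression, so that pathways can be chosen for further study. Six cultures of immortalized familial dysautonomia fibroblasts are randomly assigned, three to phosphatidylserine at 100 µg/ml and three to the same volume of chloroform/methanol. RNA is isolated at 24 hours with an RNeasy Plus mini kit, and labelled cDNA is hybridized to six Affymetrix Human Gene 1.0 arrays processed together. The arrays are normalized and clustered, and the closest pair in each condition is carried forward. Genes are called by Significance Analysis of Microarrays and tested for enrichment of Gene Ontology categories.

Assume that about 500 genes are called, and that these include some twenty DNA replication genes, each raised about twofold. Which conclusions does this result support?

We have matched solvent and arrays processed together, so let's ask whether keeping only two chips per condition could manufacture this result. Choosing the closest pairs understates the variance, and two against two leaves very few permutations for estimating false discoveries. We should therefore distrust the exact count of 500 and its nominal error rate.

Could measurement noise also explain the replication genes? Twofold is a full log2 unit, whereas technical scatter for well-expressed genes is roughly 0.1 to 0.3. Selecting chips can push marginal genes over a threshold, but is unlikely to move twenty functionally related genes that far in one direction. Those RNA samples very probably do differ.

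We should also remember that replication genes are regulated together, so twenty of them may reflect a single change, such as more cells in S phase. That limits claims about mechanism, but still gives us a useful lead.

The result supports choosing DNA replication and cell-cycle control for further study as a likely response to phosphatidylserine. It doesn't establish direct regulation, faster proliferation or every individual call. We would check the pattern across all six arrays, then follow up with qPCR and EdU labelling, expecting the twofold changes largely to hold.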